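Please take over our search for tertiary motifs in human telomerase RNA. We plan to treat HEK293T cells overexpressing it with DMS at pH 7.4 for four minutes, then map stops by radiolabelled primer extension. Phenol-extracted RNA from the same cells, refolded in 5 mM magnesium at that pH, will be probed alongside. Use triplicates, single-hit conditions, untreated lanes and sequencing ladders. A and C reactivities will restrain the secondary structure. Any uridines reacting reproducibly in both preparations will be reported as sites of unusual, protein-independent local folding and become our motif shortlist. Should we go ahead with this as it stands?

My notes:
The shortlist rests entirely on uridines, so I need to know what a band at U would mean. DMS methylates uridine N3 only when that nitrogen has lost its proton, and with a pKa above 9, little has at pH 7.4. A strong band could therefore mark a pocket that favours deprotonation. Exposed uridines will react faintly too, but comparison with neighbouring loop residues should separate those from real outliers.

Reverse transcriptase also stalls at nicks and stable structure, and this RNA is very GC-rich. The untreated lanes cover that, while the ladders let me allow for the one-nucleotide offset and avoid crediting U with an adjacent A or C. Overexpression could leave much of the RNA without TERT, but that hardly undermines a search for protein-independent folding, and phenol removes whatever partners remain.

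What phenol cannot remove is covalent modification. Both preparations were made in the same cells, and human telomerase RNA carries pseudouridines, including in the P6.1 hairpin. Pseudouridine reads as U on a ladder and normally lets the polymerase through, so the untreated lane would be clean. Yet it has an extra ring NH and different ionisation and methylation chemistry, so it could give a DMS-dependent stop without any special fold, although some labs see such stops and others don't. That band would repeat across triplicates and survive refolding, satisfying our selection rule perfectly. I don't know how fully the overexpressed RNA is modified, but a few such sites could dominate a short list.

I'll go ahead with the probing and the A and C restraints, but change the rule for uridines by adding one sample, an unmodified in vitro transcript refolded and probed identically. Strong U bands that persist there make the shortlist. Those confined to cell-derived RNA get set aside as possible modification sites, since even a modification-dependent fold would need separate evidence. I can't say that pseudouridine will produce false hits, but I'm confident the two existing preparations could not expose them.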